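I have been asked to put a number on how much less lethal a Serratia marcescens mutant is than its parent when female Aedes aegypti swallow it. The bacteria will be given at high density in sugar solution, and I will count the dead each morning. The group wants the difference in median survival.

The natural first move is to put one feeder of suspension in each cup, so that every female has to drink it, and then subtract the medians. I would get a number, but it would describe my feeding arrangement as well as the mutation.

These females live longer when plain water is available beside the suspension, and strains do not all gain equally. A virulent wild type allows a few extra days, whereas an attenuated mutant can allow almost a fortnight. My subtraction could therefore shift by more than a week. I cannot assume our mutant follows that pattern, so I have to measure it.

Putting water in every cup would just give me another single number, with no assurance that it is the truer one.

I will divide one cohort among parent, mutant and sterile sucrose, and house each treatment in replicate cups with water and without. It costs double the females. The group will get two differences in median survival, each labelled with its drinking arrangement.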